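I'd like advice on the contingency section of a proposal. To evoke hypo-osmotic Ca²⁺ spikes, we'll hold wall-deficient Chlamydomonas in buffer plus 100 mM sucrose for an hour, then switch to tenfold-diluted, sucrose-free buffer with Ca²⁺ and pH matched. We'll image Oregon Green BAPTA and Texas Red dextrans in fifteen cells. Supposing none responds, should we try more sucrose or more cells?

Both options assume that the response is there to be found, in a strain that has lost one of its normal components. If that loss disrupts detection, pushing harder or looking longer may achieve nothing.

Your cells lack a proper wall, and such strains seem not to produce these spikes, whether because wall-membrane contacts matter or because of some other physiological difference. The evidence is preliminary. But your sucrose step is already a suitable shock, so you'd risk abandoning a good method. Nor would fifteen silent cells prove much, since they would still allow a true response rate of about one in five.

Make a walled wild type your next step, or better, include it from the outset. Keep the sucrose protocol if you need constant Ca²⁺ and pH, and otherwise switch straight from buffer to water with 50 µM CaCl₂. Use a threshold of 3% over baseline for two consecutive frames, validated on resting cells. Finally, challenge any silent mutants with 120 mM NaCl. The strain ranking reverses for salt, so they should spike if their dye is working.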